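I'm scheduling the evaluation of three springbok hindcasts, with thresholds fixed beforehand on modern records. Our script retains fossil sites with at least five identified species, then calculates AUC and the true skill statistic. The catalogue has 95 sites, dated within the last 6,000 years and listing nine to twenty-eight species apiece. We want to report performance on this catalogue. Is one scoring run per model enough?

Readers often suspect that thresholds were tuned to the test data, but yours are set in advance. What caught my eye was the richness rule, because a quality screen can leave an unrepresentative remainder. With fossils, it can remove poor sites from predicted-unsuitable regions, costing the model easy true negatives and lowering both of your scores even as sensitivity rises.

For that to happen, the screen has to reject something. Your poorest site has nine species and your minimum is five, so all 95 pass. The filtered and unfiltered catalogues are identical, and comparing them would return the same numbers twice.

One run per model is enough for the claim you want to make. Leave the script as it is, score all three on the same sites, and report the results with your usual confidence intervals and the numbers of presences and absences.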